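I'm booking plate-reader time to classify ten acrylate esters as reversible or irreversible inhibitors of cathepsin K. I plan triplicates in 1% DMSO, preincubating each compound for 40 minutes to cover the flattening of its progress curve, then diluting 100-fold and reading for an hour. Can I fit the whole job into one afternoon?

Your timetable gives every compound one chance to show a lasting effect, timed by its earliest effect. Under such a cutoff, slow and incapable look alike. Microbiologists meet this with sulfonamide-resistant E. coli, which grow so slowly under the drug that two-day plates suggest there is no resistance.

Your missing colonies would be esters that haven't yet bonded, and you would label them reversible. With cathepsin L, mild Michael acceptors can inhibit within 30 minutes yet need hours to become irreversible, probably because bonding trails binding. For cathepsin K that is only a suspicion, but progress curves cannot dismiss it.

Book two sessions, for 1-hour and 12-hour preincubations, each with a vehicle control of the same age. Check first that enzyme and compounds survive the wait. Reserve "reversible" for compounds whose recovery remains substantial and unchanged at the second session.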